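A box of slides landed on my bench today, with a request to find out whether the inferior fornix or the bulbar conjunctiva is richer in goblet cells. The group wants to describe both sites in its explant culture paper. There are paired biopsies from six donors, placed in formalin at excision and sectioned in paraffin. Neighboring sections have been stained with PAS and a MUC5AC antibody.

Ordinarily I would count stained cells, and the weakness of that is that a stain shows stored mucin without showing whether more is being made. This matters in outgrowths kept for a week or two, particularly on plastic without serum. They can keep staining and releasing mucin after MUC5AC mRNA has become undetectable. For those, I would follow transcript, full-size protein, storage and secretion, with fresh donor cells as my reference.

My biopsies, though, went into formalin at excision. They had no time in culture in which to lose their function, and I am being asked how many goblet cells the tissue contained. Counting answers that directly.

I will code the slides to hide the site, choose well-oriented stretches of intact epithelium by a fixed sampling rule, and count MUC5AC-positive cells per millimeter of basement membrane. The adjacent PAS sections will confirm their shape and location. Goblet cells cluster, so I will average several separated sections per biopsy. Then I will report the mean within-donor difference between sites with its confidence interval, treating the donors as six pairs.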